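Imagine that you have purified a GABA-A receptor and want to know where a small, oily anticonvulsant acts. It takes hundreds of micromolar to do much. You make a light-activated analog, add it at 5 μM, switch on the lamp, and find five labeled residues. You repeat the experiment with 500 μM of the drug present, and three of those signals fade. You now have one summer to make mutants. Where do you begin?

The three that faded have earned priority. But before you discard the others, do some arithmetic with me. Suppose the dissociation constants are 1 μM for the probe and 250 μM for the drug. Divide each free concentration by its constant, and you get five and two. The labeling that survives is one plus five, over one plus five plus two. Three quarters remains, at a real site, with a hundredfold excess! And if both molecules fit inside together, you might see no drop at all.

So those two sites are still open questions. Titrate the probe and follow the labeled fraction of all five peptides. Move early plateaus up your list and straight lines down. Pursue an unprotected site when it saturates reproducibly and structural or functional evidence points there too. Then dock both molecules and mutate the cavity wall, remembering that the label can land a helical turn or two away.

We have only slender evidence about such missed sites, so test your ranking against a known pocket. If you only want a few safe hits, filtering on protection is fine, provided you accept an incomplete map.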